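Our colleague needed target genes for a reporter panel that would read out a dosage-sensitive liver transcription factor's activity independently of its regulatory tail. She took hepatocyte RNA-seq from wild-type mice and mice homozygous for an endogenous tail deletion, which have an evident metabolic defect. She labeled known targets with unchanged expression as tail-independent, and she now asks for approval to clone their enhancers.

Cloning should wait. Tail deletion can raise a factor's level two- to threefold, keeping some tail-dependent targets normal even in visibly affected mice. This is not established for her factor, so she should check. She should start breeding deletion-over-null animals now and measure a retained epitope by intracellular flow in stage-matched hepatocytes. After subtracting null background from each geometric mean, she should divide mutant by wild type and build the panel from whichever mutant genotype is nearest one. Targets that fail there, yet hold up in null heterozygotes, should leave her list.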